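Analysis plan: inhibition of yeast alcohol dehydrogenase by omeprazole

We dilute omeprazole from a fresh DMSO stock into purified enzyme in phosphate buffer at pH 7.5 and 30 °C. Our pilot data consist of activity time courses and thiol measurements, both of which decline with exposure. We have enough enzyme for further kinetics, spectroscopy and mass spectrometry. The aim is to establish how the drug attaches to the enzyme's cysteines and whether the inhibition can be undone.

The primary outcome will be recovery after dithiothreitol (DTT), measured from the moment of addition. Acid-activated omeprazole forms cleavable disulfides, but our drug never meets acid. It may instead form a reduction-resistant thioether, probably at benzimidazole carbon 2. DTT would then stop further inactivation while restoring neither activity nor thiols.

1. We will record the drug's pH history and run unacidified and acid-activated preparations at the same final pH, with solvent controls.

2. At several excess drug concentrations, we will fit A(t) = A₀exp(−kt). The slope of k against concentration gives the second-order constant.

3. Separate aliquots will receive 5 mM DTT at about 75%, 50% and 20% residual activity, alongside a DTT-free reaction. Only a rise will count as reversal, since quenching free drug is enough to produce a plateau. The earliest addition helps separate stable adducts from accumulating damage.

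4. We will count thiols before and after 15 minutes with 5 mM DTT. Samples will be centrifuged and desalted, and protein remeasured in case of precipitation. With Ellman's reagent in SDS and a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

5. Circular dichroism and size exclusion will check for unfolding and dissociation. Repeating the reduction in denaturant will test for a buried disulfide.

6. We will search tandem mass spectra of DTT-treated protein for benzimidazole-only and two-ring adducts, calculating each shift ourselves. Simple methoxybenzimidazolyl substitution predicts +146.05 Da. Mutation will identify which modified cysteine matters for activity.

Recovery of both activity and thiols will support a disulfide. Recovery of thiols alone will suggest lasting structural damage, and recovery of neither will suggest a reduction-resistant adduct. Evidence for such resistance is narrow, and the carbon 2 assignment is indirect, so we will report reversibility separately from any proposed linkage.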